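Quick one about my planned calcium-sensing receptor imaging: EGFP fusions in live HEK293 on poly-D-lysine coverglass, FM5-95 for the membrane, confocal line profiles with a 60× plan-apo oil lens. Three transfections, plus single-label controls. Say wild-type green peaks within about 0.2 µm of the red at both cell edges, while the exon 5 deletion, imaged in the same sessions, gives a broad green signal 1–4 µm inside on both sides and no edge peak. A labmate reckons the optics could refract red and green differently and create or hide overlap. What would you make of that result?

I'd start with how large a colour error could be. A plan-apo lens typically leaves red and green misregistered by roughly 0.1–0.2 µm laterally, and perhaps a few tenths of a micrometre axially. Oil immersion into aqueous medium adds aberration with depth, but only modestly within a few micrometres of the glass. That could blur the meaning of the wild type's 0.2 µm agreement, but the mutant's displacement is roughly five to twenty times larger.

The geometry also argues against optics. A lateral shift moves green the same way at both edges, so it would fall inside on one side and outside on the other. It would also move a sharp peak without erasing it. Both constructs share the fluorophores, lens and sessions, so the error should cancel between them.

Would anything stop it cancelling? If mutant cells were rounder or imaged higher up, an axial offset could sample a slightly different outline in each colour. Even then, I'd expect a displaced green rim if the receptor were at the membrane. With comparable mid-cell planes and a crisp red edge, I can't get a broad interior signal that way. Single-label controls deal with bleed-through separately.

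I'd read this as wild type reaching the plasma membrane, within optical resolution, and the deletion mutant being predominantly intracellular, most likely through a trafficking defect. Refraction doesn't explain it. The profiles don't identify the compartment or exclude a small surface pool, so naming the ER or claiming complete absence would need a marker or surface labelling.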